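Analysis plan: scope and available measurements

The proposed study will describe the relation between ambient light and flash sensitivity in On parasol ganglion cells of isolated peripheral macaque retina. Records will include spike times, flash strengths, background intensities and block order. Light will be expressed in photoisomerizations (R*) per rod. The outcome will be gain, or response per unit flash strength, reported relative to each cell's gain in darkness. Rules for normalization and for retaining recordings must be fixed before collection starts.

Disagreement between opening and closing dark gains will not by itself exclude a cell. In On parasol cells of this preparation, dark gain is modestly lower than the maximum near 0.01 R*/rod/s, and background exposure reduces the difference. Excluding on that basis could remove stable cells, while averaging the two values could inflate the denominator of every normalized gain.

Eligible cells will be dark-adapted and average 4–5 spikes per flash of 0.001–0.002 R*/rod. Flashes will last 10 ms and repeat once per second, with strengths adjusted to give similar responses, well below saturation, across backgrounds. Gain will equal the response minus its preflash baseline, divided by flash strength.

Stability will be assessed through periodic visits to 0.05 R*/rod/s. We choose this level for its reproducible gain, without claiming that it outperforms darkness at detecting drift. Gain there settles within seconds, so baseline firing that continues to change for minutes will not count as failure.

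Dark gain will first be checked in fresh tissue. We will use three fixed flash strengths and compare like with like, because dark responses are nonlinear in strength. Two dark measurements will be separated by a dark interval matching the experiment's duration. The reference, the background series, a second reference and a third dark measurement will follow. All differences will be judged against trial-to-trial variability.

If neither dark nor reference gain changes, darkness will be accepted as a reference for this protocol. If the sole change is in dark gain after light, we will first try acquiring all dark responses ahead of any background and using them as the denominator, with the dim reference monitoring drift.

A change in reference gain, or in dark gain before exposure, will be treated as possible drift or incomplete recovery. We will wait, repeat the measurement, and exclude the recording if the change remains.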